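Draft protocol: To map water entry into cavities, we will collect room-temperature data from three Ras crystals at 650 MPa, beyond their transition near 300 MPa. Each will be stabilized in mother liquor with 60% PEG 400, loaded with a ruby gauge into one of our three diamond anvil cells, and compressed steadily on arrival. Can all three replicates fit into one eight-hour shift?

Comments: Unequal pressures among replicates would be the usual concern, but each cell has its own gauge. The schedule depends more on the fact that every sample must change state on its way to the measurement. Tightly packed molecules probably need time to switch together, and when hurried end up in a mixture of shapes that ruins their regular order. Here, expect steady compression past 300 MPa to abolish diffraction in all three crystals, making 650 MPa look reproducibly out of reach.

Ras crystals can get there after a night spent well below the transition, so the work must start the day before your shift.

1. Load all three cells and bring them to about 200 MPa.
2. Hold for 12–16 hours, keeping any crystal whose diffraction merely weakens.
3. Recheck the pressures and climb. Steps of 50 MPa every 5–10 minutes are reasonable, though untested, so budget 45–90 minutes per cell.
4. Collect at 650 MPa once pressure and unit-cell dimensions are stable.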